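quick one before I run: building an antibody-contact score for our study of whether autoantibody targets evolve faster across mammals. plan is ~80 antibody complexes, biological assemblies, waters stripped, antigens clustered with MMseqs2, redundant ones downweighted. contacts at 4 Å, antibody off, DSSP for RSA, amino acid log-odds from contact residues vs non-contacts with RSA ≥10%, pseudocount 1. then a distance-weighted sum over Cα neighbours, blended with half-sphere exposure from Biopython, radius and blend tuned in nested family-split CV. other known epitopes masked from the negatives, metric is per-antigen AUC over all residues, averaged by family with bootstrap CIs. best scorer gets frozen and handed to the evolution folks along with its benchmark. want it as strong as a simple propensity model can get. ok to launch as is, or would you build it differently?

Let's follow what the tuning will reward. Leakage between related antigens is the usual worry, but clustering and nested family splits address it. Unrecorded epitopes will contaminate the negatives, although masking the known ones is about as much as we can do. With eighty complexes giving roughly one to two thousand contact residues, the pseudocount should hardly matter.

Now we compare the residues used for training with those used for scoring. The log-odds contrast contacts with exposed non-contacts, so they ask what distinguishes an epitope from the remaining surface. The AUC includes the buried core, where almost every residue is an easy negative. So what are we assuming when we leave the core out of the table? We are assuming that the job divides cleanly, with propensities supplying antibody preference and half-sphere exposure supplying burial. That feels safe because antibodies can only touch the surface, and counting burial twice looks redundant. But epitopes differ little in composition from other surface, whereas surface and core differ a lot. The filter removes the stronger signal and leaves one neighbour count to replace it.

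Whether that count is enough is something we can learn only by experiment, and on the little evidence we have it falls short. Spatially summed log-odds draw much of their power from surface-versus-core composition, and blending exposure into a filtered score does not fully restore it. Your search over radius and blend would probably pick the best of a weakened set of models, with nothing to show that a better table existed.

Since you want the strongest all-residue scorer, I would use every non-contact residue as background, with no RSA cutoff or matching, and then launch. Label the frozen score as partly a measure of surface character, because exposed sites tend to evolve faster regardless of antibodies.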